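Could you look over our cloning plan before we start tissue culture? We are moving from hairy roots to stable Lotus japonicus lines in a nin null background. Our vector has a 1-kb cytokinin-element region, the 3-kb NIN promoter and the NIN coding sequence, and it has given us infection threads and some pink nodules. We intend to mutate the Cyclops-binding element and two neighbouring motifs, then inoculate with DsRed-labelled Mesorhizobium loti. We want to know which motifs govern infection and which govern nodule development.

Rebuild the vector with about 5 kb of the cytokinin-element region before you make any mutant lines. The 1-kb piece can rescue, but it is barely sufficient for nodules. In hairy roots, expect only about half as many root systems to carry infected nodules as with the longer piece. On that weak footing, mutating the Cyclops-binding element removes both threads and nodules, whereas 5 kb lets nodules form without it. Stable integration will not put the missing flanks back, so you could spend months assigning the motif a requirement created by your vector.

1. Amplify the 472-bp core with roughly 2.4 kb of upstream and 2.2 kb of downstream native sequence, and fuse it to your 3-kb promoter.
2. Compare the intact long and short constructs with wild-type and empty-vector controls, using several independent lines. The size advice comes from just two lengths in hairy roots, so this checks that it carries over.
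3. Record the fraction of plants with root hair infection threads, with any nodules and with infected nodules separately. Plentiful threads can hide poor nodule rescue.
4. Put your mutations on the fragment closest to wild type for every process, which I expect to be the long one.
5. Count all nodules and DsRed-positive nodules, and confirm infection by sectioning. Total minus infected gives the uninfected nodules, which reveal organogenesis without infection.
6. If a mutation abolishes both processes, retest it with a longer enhancer fragment before calling it essential for both. Nothing guarantees that 5 kb captures every contribution.
7. Cross-check infection effects in a background that forms nodules but is defective in infection, if you have one.

Finally, describe the outcome as a requirement within the transgene until you have tested the endogenous site. Losing the native Cyclops-binding element reduces root hair infection threads without eliminating them.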